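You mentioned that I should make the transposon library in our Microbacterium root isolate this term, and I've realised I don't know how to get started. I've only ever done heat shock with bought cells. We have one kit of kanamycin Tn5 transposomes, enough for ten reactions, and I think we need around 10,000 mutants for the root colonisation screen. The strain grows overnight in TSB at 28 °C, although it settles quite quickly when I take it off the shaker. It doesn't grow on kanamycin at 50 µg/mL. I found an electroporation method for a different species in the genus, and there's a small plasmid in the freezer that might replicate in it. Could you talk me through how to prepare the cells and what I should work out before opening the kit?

Get electroporation working with the plasmid first, because you need at least 1,000 mutants per reaction and transposomes usually give far fewer colonies than plasmids.

1. Dilute an overnight culture 1:50 into 200 mL TSB and harvest at OD600 0.4 to 0.6. Check the settling under a microscope. If it's clumping, try baffled flasks and 0.05% Tween 80.
2. Wash three times in ice-cold 10% glycerol, resuspend in 1 mL and freeze spare aliquots. Watch for clumps, which may shield cells from the DNA. Cold worsens clumping in some Actinobacteria, even when it suits a relative. If clumps persist, wash half the next culture at room temperature, chilling only the final suspension, and keep whichever method transforms better.
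3. Pulse 50 µL with 100 ng plasmid in a 2 mm cuvette at 2.5 kV, 25 µF and 200 ohms, expecting about 5 ms.
4. Immediately add 1 mL TSB, recover for three hours at 28 °C and plate on the plasmid's antibiotic. Plate no-DNA cells on kanamycin too, to reveal spontaneous resistance.
5. Aim for 100,000 to a million colonies per µg or better. If you're short, try 1% glycine during growth, then unmethylated plasmid to test for restriction. Zero colonies could just mean it doesn't replicate, so borrow a proven vector.
6. Try one transposome reaction with your best batch, confirm a dozen colonies by PCR and calculate whether nine more will suffice.

Before that pilot, check that the kit's kanamycin marker has worked in related Actinobacteria. If yields stay low, consider conjugative transposon delivery or a smaller library.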